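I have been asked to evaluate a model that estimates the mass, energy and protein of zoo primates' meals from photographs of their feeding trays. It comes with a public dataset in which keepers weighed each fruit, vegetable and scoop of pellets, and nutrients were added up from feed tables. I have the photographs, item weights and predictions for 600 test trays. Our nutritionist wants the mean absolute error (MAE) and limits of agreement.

I could subtract and average today, but each reference depends on somebody's typed weights. If one tray in 600 were 6 kg too heavy, MAE would rise by about 10 g, and a residual SD of 40 g would become about 250 g. I would be blaming the model for a keystroke.

So the predictions stay closed while I check the labels. I will tabulate quartiles, SD and extremes for each target in every split, compare each item with its usual portion, and confirm that items sum to the tray totals. A believable total could conceal an absurd pellet entry that still inflates protein.

Then I will view the flagged trays. Where independent evidence establishes the right weight, I will fix it and recompute mass and nutrients. Real group feeds stay, irreparable records leave the corrected set, and every decision gets logged.

Finally, I will score identical predictions against both label sets. With d as prediction minus reference, I need mean(|d|) and mean(d) ± 1.96 × SD(d). Our nutritionist gets both versions, with counts of changes and exclusions.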